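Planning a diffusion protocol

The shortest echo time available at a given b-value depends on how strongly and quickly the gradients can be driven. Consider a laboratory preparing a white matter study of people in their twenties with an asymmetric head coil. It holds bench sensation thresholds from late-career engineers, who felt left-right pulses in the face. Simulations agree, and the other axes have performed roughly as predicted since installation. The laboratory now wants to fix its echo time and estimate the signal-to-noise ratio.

Measure the left-right threshold in the scanner before calculating either quantity. Recruit 20–30 people in their twenties, verify the deepest working head position on localizers, and raise amplitude to first sensation at several rise times. Design the waveforms below the fitted median.

This axis is especially sensitive to age and footward displacement, so its threshold may fall a third or more below bench values despite agreement elsewhere. Allow roughly 20 mT/m per centimeter, a single-coil estimate that should be checked by retesting 2 and 4 cm outward.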